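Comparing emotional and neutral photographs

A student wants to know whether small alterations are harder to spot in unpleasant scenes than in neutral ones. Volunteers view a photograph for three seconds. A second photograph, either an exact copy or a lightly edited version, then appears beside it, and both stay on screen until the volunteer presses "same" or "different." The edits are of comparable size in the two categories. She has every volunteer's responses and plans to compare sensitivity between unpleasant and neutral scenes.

Keep the two response options and compare sensitivity as planned. For each volunteer and category, calculate d′ = z(hit rate) − z(false alarm rate), counting "different" as a hit for edited pairs and a false alarm for copies. Then run a paired comparison.

A separately scored "similar" option is needed when people judge an altered picture from memory, because they may reject it either by noticing the change or by failing to recall the original. Here the original stays visible throughout the decision. Nothing has to be retrieved, so forgetting cannot pass for successful discrimination.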